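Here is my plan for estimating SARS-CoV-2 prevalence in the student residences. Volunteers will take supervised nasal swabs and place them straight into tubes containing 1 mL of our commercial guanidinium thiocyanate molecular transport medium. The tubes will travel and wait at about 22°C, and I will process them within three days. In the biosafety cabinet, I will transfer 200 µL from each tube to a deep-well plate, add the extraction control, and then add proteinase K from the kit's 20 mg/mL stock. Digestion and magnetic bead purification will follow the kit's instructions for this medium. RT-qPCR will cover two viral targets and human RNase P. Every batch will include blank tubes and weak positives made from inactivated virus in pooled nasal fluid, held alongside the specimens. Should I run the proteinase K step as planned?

Guanidinium thiocyanate unfolds proteins, and proteinase K is a protein, so the medium could slow the enzyme you are adding to it. However, proteinase K is unusually tolerant of denaturants, and unfolding the proteins in a nasal sample makes them easier to cut. The net result depends on the final salt concentration and the incubation conditions. With an improvised mixture I would want that tested, but you are following instructions written for this medium. You are also adding the enzyme at extraction, so it will not spend three days sitting in guanidinium.

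Could digestion expose the viral RNA to nucleases from the swab? The medium will already have disrupted the virus at collection, and it suppresses RNases at the same time. That protection continues during digestion, while the protease breaks down the nucleases themselves. Your extraction control also enters a sample that is already denatured, so the order of addition is sensible. Leftover enzyme or salt could interfere with RT-qPCR, but the bead washes are designed to remove both, and substantial carryover would show as a late or missing control signal.

The failure that would matter most is a modest loss of RNA that turns weakly positive students negative and lowers your prevalence estimate. RNase P alone could miss this, since the usual assays also amplify human DNA. Your weak positives cover the gap, because they contain virus in nasal fluid and go through the same wait and digestion as the specimens. Three days at 22°C is also the sort of storage these media are made for, and the blanks give you a check on contamination during pipetting.

I see little to gain from altering the step. Omitting it could leave mucus that hampers the beads, while diluting the medium to help the enzyme would disturb the binding conditions the kit relies on. I am confident you can run the proteinase K step as planned. Just keep bleach away from the tubes and extraction waste, because it releases toxic gas with guanidinium thiocyanate.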